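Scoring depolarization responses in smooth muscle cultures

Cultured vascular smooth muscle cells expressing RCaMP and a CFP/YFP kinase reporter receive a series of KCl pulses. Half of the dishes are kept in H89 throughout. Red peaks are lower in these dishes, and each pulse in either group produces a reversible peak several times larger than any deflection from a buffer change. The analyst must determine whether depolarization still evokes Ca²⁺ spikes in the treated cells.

An indicator reveals a Ca²⁺ rise only if that rise appreciably changes its occupancy, which is approximately Cⁿ/(Kdⁿ + Cⁿ) for concentration C and Hill coefficient n. With a Kd near 1 μM, an early RCaMP can therefore miss spikes that a drug has made small. A flat trace under treatment calls for parallel measurements with a high-affinity sensor such as YC-Nano50.

In these cultures, however, even the lower peaks stand well clear of the buffer artifacts. RCaMP resolves the spikes in every condition, and standard scoring is sufficient.

Subtract the background and express each cell's red intensity relative to its prestimulus baseline. Set a threshold above the deflections caused by buffer changes. Count the rises that cross it during a pulse and recover afterward, and report the proportion of pulses answered in each group.

The conclusion is that spikes persist under H89. Describe the lower peaks as reduced fluorescence responses, because an uncalibrated, nonlinear indicator does not give the proportional change in Ca²⁺.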